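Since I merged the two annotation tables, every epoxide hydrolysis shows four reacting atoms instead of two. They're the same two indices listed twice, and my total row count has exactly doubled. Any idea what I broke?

Most likely you joined on reaction ID alone, when both tables have one row per reacting atom. Each of the two atoms in one table then pairs with both in the other, giving four rows with each index appearing twice. That would exactly double the total if all your reactions have two annotated atoms. Redo the merge from the original tables using both reaction ID and atom index, plus molecule ID if indices restart for each reactant.

If your table also contains reactions with one or three reacting atoms, exact doubling points elsewhere. Either you stacked two tables covering the same reactions, using concat or UNION ALL, or one table has two rows for every key, perhaps one per annotator or source. For stacking, use a join instead. For repeated keys, filter or collapse that table to one row per key first, keeping the sources in a list if you need them.

To tell these apart, look at one epoxide reaction in both inputs and the output. Two atom index columns showing all four pairings mean the join key was incomplete. A single index column, with the second table's rows below the first, suggests stacking. If each index already appears twice in an input, or the copies differ only in a source column, you have repeated keys. Should the inputs and code both look right, rerun from a fresh session in case a notebook cell appended the data twice.

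In pandas, add validate="one_to_one" to the corrected merge so repeated keys raise an error, and use how="outer" with indicator=True to expose unmatched rows. Check that both tables number atoms the same way, since zero versus one based indexing or reordered SMILES can silently pair different atoms.

I wouldn't just drop duplicates from the merged table, because you could keep an annotation attached to the wrong atom. Afterwards, confirm that each epoxide has two rows, and regenerate any counts or training labels made since the merge.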